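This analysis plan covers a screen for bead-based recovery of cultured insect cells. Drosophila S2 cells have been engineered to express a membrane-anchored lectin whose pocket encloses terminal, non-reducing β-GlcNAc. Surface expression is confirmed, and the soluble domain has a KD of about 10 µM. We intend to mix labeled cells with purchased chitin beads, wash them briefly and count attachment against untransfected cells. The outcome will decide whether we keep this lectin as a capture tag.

Rejecting the tag because stock beads stay bare could discard a working lectin. Intact chitin may expose so few chain ends that a cell cannot form several weak bonds together, however much lectin it carries.

The decision will therefore rest on beads partially digested with chitinase, whose internal cuts generate additional ends. Undigested beads will remain as the comparator.

We will pilot a mixture of endo- and exochitinases at 0.1–1 mg/mL, pH 6 and 25 °C, withdrawing beads after 15, 60 and 240 minutes. These conditions are unvalidated. Extensive rinsing will clear competing soluble sugars. We will choose the gentlest treatment that distinguishes the cell lines without damaging the beads.

Both lines will then meet both preparations at three cells per bead, followed by two identical washes. We will calculate attached/(attached + free) among the remaining cells over about ten fields.

Attachment confined to expressing cells on digested beads, and blocked by free GlcNAc, will justify keeping the tag. Support for this approach is limited to one lectin in yeast, so these controls must establish whether it transfers.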